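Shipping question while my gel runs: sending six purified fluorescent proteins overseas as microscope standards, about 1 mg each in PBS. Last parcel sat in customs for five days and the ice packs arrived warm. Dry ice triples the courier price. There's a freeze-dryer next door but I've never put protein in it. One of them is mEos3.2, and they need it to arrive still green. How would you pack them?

I'd send them as sterile liquids at ambient temperature, wrapped in foil. Most purified fluorescent proteins tolerate a week or two at room temperature, so your main risks are microbial growth, traces of protease and, for mEos3.2, light.

Keep them in PBS at about 1 to 2 mg/mL and add 0.02% sodium azide, plus 1 mM EDTA to inhibit metalloproteases. Leave both out if the standards will touch live cells. Pass each through a low-binding 0.22 µm filter, using a spin filter to limit losses, and split it between two small, sterile O-ring screw-cap tubes. Fill them nearly full to limit foaming. Bag them with absorbent material and use an insulated box to soften temperature spikes.

Violet and UV light turn mEos3.2 red, so handle it away from daylight and wrap its tubes individually in case customs opens the box. Label them as light sensitive, and ask the recipients to keep 405 nm and DAPI illumination off while focusing.

I'd skip the freeze-dryer this time, because phosphate buffer can acidify on freezing and unprotected proteins may aggregate. If you later need months of ambient storage, exchange into 10 mM Tris or HEPES at pH 7.5 with 5% trehalose, snap freeze, and test recovery on one dried aliquot first. Dry ice is only worthwhile for a protein that fails a warm trial, which you can run by holding 20 µL of each at 30 to 37 °C in the dark for a week, then checking its spectrum and a gel.

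Include absorbance spectra and keep reference aliquots. On arrival, they should refrigerate the tubes, spin before use and compare spectra. Green mEos3.2 peaks near 507 nm, and a new peak near 572 nm means conversion. To help with customs, describe the contents as purified, noninfectious recombinant proteins for research, name the expression host, and have the recipient check permit requirements before you ship on a Monday.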